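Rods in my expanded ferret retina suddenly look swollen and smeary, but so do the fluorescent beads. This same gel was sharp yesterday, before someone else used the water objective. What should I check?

Check the objective's correction collar first, if it has one, because the last user may have reset it. Since the beads are smeared too, the problem is almost certainly optical and your rods are probably fine.

I would work through these in order, checking a bead after each:

- Set the collar to your coverslip thickness, usually 0.17 mm for #1.5, on the correct temperature scale. Then adjust it in small steps, refocusing each time, until the bead is brightest and its blur looks similar above and below focus.
- Look for oil or dried residue on the front lens. Clean it with fresh lens tissue and the facility's approved solvent, and clean or replace the dish too, since oil transfers to the glass.
- Replace the immersion water with a fresh drop. A bubble or a shrinking drop can ruin the image, and evaporation matters during long stacks.
- Reload yesterday's settings from a saved image. Check that the pinhole is near 1 Airy unit if this is a confocal, and that no DIC prism was left in the light path.
- Make sure the dish sits level and the gel is not sliding. Wick away excess water and mount it tissue side down on poly-lysine-coated glass.

A quick bead z-stack helps separate these. Rings on one side of focus and haze on the other indicate spherical aberration, usually from the collar. A lopsided flare suggests a bubble, dirt or tilt, while streaks that change between fast frames mean movement.

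If it is still blurry, image a standard bead slide with this objective and another one. If both are sharp, remount your gel. If only the water objective is bad, ask the facility manager to inspect it for damage, and use another lens meanwhile, staying close to the coverslip if it is an oil objective. Once it is sharp, note the collar setting and save a bead stack as your reference.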